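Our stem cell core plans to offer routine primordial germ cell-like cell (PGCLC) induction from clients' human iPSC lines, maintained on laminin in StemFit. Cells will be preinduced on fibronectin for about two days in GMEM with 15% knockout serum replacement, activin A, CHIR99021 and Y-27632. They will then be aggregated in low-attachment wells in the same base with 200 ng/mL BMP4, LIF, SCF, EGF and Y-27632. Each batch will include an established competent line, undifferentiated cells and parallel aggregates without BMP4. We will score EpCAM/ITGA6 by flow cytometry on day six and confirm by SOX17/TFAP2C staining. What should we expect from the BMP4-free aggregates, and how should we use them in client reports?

We start from the tempting picture: no BMP4 means no germ cells, so the flow gate is empty, so anything in it is background we can subtract. Let's take those steps in turn.

Could we get real PGCLCs without added BMP4? Activin and CHIR make the cells competent, but specification still needs BMP signalling. Some lines may supply a little themselves, although that is unlikely to rival 200 ng/mL. We expect few or no SOX17/TFAP2C double-positive cells, and our staining would catch an exception. A failed cytokine lot is likewise covered by the competent line.

Does an absence of germ cells give us an empty gate? Here we have trouble, because EpCAM and ITGA6 are both abundant on undifferentiated iPSCs. They identify PGCLCs in induced aggregates largely because the neighbouring cells lose one or both as they differentiate, and BMP4 drives much of that differentiation. If we leave it out after only two days of preinduction, some cells may stay epithelial and close to pluripotency, keeping both markers. We could then see a sizeable double-positive population with no germ cells in it, and in a poorly responding line it might even exceed that of the induced sample. Our undifferentiated cells will show how closely that phenotype overlaps the gate.

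Now suppose we subtract. We would be removing a population that BMP4 may itself have eliminated from the induced sample, and so understating the yield. If we instead move the gate until the control is empty, we may cut out real PGCLCs. The control aggregates may also be smaller or less viable, making their percentages harder to compare.

So we expect essentially no PGCLCs, but there is a real, line-dependent risk of substantial EpCAM/ITGA6 signal. We should report these aggregates separately as a control for BMP4 dependence, judged by SOX17/TFAP2C, and never use them for subtraction, gate setting or a flow-based batch failure. Clients get the unsubtracted yield, gated on the competent line's distinct population and confirmed by staining.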